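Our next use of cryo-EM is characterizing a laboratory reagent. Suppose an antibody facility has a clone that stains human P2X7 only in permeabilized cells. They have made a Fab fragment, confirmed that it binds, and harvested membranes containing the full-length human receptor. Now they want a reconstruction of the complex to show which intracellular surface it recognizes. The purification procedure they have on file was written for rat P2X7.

Whether they see that surface depends heavily on the extraction. They should solubilize in 40 mM dodecyl maltoside with about 17 mM cholesteryl hemisuccinate, known as CHS. Rat receptor manages with 8 mM, but at that level the human receptor gives weak or missing cytoplasmic density. Its extracellular and membrane regions still look respectable, so you could easily accuse the Fab of disordering its own target.

For 25 mL of extract, sonicate 510 milligrams of the detergent with 258 milligrams of CHS Tris salt until dissolved, then combine with the membranes. Ordinary premixes are too poor in sterol. The column buffers need no extra CHS.

Before a long collection, sort a small dataset into 3D classes, ideally with a receptor-only sample alongside. Ask what fraction of particles shows the cap, anchor and ballast. If it is low and the protein runs intact on a gel, return to the sterol supply. Bear in mind that 17 mM is a working value with only qualitative support, so this check matters for a new complex.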